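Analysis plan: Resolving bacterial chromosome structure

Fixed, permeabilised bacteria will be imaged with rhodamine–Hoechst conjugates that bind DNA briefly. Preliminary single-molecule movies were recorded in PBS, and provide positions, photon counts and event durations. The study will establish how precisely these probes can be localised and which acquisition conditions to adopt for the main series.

A precision quoted from PBS alone would understate these probes' performance. Although they need no switching buffer, they are brighter in fresh 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, with JF503-Hoechst giving roughly double the signal. Binding times should remain similar despite the thiol.

Because evidence is limited to fixed E. coli, we will image identical fields in both solutions at unchanged settings, washing three times between them. We will adopt the cysteamine recipe if unmerged photon counts and nearest-neighbour precision improve without shorter events or declining localisation rates.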